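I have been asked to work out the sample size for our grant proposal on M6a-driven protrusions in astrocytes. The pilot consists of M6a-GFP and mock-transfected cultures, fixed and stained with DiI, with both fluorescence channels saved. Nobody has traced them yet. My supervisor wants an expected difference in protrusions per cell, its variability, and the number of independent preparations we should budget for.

My first impulse is to count in DiI and feed the results into a power calculator. But DiI can miss or truncate the slender tubules M6a induces, reducing the difference even though both groups were stained alike. Required sample size scales roughly as variance divided by the squared difference, so that error could distort the budget badly.

I cannot apply a correction factor, because the undercount has no established size. Independently tracing DiI and GFP in our saved cells will let me estimate it.

The usable pilot needs GFP tracing in both groups, so I will request a control with GFP on a non-tubulating surface protein. If we must share a stain, I will use red fusions with NBD-C6-sphingomyelin for its better tip labeling, and check it against the tag.

I also need tag counts and lengths before and after fixation in each group, since fixation can destroy or shorten protrusions. A fall in either means budgeting for live imaging. I will then take the difference and between-preparation variance from that final protocol.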